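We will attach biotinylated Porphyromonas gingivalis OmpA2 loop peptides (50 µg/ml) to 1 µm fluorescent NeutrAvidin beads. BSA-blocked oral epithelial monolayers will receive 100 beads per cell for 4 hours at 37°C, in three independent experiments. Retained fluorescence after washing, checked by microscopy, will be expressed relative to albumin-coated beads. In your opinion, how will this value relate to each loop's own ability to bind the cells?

The comparison changes more than peptide sequence, because test beads carry a tagged peptide while reference beads carry albumin. The biotin is largely buried in NeutrAvidin, whose near-neutral, carbohydrate-free surface is designed for low background, so the tag is an unlikely adhesive. Albumin may passivate beads somewhat better, but that would shift the baseline for all loops together without reordering them. Bead brightness, cell number and washing should largely cancel.

Charge and hydrophobicity differ between loops and do not cancel. To manufacture a several-fold signal, they would have to overcome albumin blocking and hold beads through washing. That is credible for a strongly cationic or greasy peptide, but exposed outer membrane loops are generally polar, and nothing given suggests such an extreme. Moreover, adhesion arising from a loop's composition is still binding by that peptide. A scrambled version is needed for the stronger claim that binding is sequence-specific.

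Delivery could also differ. Single 1 µm polystyrene beads settle only roughly half a millimetre in four hours, so a coating that caused clumping would deliver more fluorescence to the cells. A large distortion would require substantial aggregation, which the planned microscopy should reveal, along with beads stuck to bare plastic. Peptide at 50 µg/ml should saturate the sites at ordinary bead concentrations, making large loading differences unlikely.

The value should therefore be a reasonable qualitative guide: loops that bind well should give ratios clearly above one, and poor binders should remain near the common background. It will not be proportional to affinity, because each bead makes many contacts and four hours at 37°C allows uptake as well as attachment. Read it as cell association conferred by each displayed peptide, confirm positives against scrambled-peptide beads, and allow that a negative linear peptide might still bind when folded within OmpA2.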